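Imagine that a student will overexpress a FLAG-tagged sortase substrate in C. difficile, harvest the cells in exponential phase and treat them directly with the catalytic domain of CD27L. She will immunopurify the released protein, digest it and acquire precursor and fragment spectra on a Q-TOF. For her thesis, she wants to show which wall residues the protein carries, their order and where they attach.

**1. What should she search for?**

She should list stems with and without L-Ala, including dimers, and add their masses to the peptide that ends at the sorting-motif threonine. An amidase, which CD27L is presumed to be, should leave L-Ala in place. However, stems from this preparation begin at D-Glu, so that assumption overshoots by 71.037 Da per stem.

She should expect a main addition of 372.164 Da and look for small coeluting signals from an alanine-free stem (301.127 Da), a stem ending in glycine (358.149 Da) and a dimer containing one alanine (673.292 Da). Since the absence of L-Ala is established only for one overexpressed, tagged protein in one strain, she must verify it for her construct.

**2. The main addition would fit an untrimmed tripeptide perfectly. Why is that insufficient, and what distinguishes the candidates?**

Both that tripeptide and a tetrapeptide stripped of its first alanine contain one Ala, one Glu and one meso-diaminopimelate (mDAP). Their masses are identical, so she must fragment the ion.

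When Glu is first, it can leave without Ala. This gives a 129.043 Da loss and y ions that remain 243.122 Da heavier than the bare peptide's. An accompanying 89.05 Da loss supports alanine at the C terminus. When Glu is internal, the predicted losses are Ala alone (71.037 Da) or Ala plus Glu (200.080 Da). She needs mutually consistent ions that cannot arise from the protein's own residues.

**3. How does she confirm the site, and what may she conclude?**

She should fragment the alanine-free form and find threonine-containing y ions carrying mDAP alone (+172.085 Da), which the main form may not yield. Her stereochemical labels will rest on known wall chemistry. She cannot say which enzyme removed L-Ala, as cutting by CD27L and trimming by cellular hydrolases both remain possible.

She should write that Glu is first if it leaves while Ala stays and the 89.05 Da loss is present. She should put L-Ala first only if she finds the untrimmed pattern instead. If fragments are missing or contradictory, she should give the composition with the order unresolved.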